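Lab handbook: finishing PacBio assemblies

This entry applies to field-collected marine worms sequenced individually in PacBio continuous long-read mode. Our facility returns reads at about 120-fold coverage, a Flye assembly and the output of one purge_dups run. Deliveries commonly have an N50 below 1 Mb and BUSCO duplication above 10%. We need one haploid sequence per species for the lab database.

On any instrument, reads from divergent haplotypes create graph forks, leaving breaks that purging cannot repair.

1. Map reads to contigs plus flagged haplotigs (LAST, last-split), so both alleles compete.
2. Set aside haplotig reads and reassemble the others from scratch, because this removes forks.
3. Rerun purge_dups with fresh cutoffs, because filtered depth halves. Loop until it reports no haplotigs.
4. Keep the round with the best contiguity–duplication tradeoff and preserved BUSCO completeness, because later is not always better.
5. Compare it with the delivery, because the scant supporting evidence comes from Nanopore data.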